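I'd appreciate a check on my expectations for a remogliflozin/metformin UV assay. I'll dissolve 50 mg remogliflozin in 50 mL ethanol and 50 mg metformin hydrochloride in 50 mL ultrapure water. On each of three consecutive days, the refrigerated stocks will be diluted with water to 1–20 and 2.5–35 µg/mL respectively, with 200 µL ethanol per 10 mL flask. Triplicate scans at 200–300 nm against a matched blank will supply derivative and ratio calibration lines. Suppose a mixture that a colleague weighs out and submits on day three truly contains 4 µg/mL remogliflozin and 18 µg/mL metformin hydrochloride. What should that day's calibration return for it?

A wrong result behind linear calibrations and tight triplicates would most plausibly trace to the stocks. Every standard shares them, whereas the colleague's mixture is weighed independently, so a change in stock strength would bias the result without spoiling the lines.

Degradation is the first candidate. Metformin hydrochloride is very stable in cold water. Remogliflozin, usually supplied as the etabonate, has a carbonate ester and a glycosidic bond that can be cleaved, but two or three days in refrigerated ethanol without added acid or base are mild conditions. Losing the carbonate would also leave the chromophore essentially intact. A 5% overestimate would require about 5% of the stock's UV response to disappear, which is unlikely. Both drugs are comfortably soluble at 1 mg/mL, so crystallisation is equally improbable.

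Handling of the ethanol stock is the second. Ethanol contracts by about 0.1% per degree, so pipetting it straight from the refrigerator would make the standards roughly 2% too strong, and the sample would read about 3.9 µg/mL. Evaporation acts in the same direction, but even a 2% effect requires losing about 1 mL from the flask. Keeping it stoppered and warming it to room temperature removes both effects.

A solvent mismatch is the third, but the standards all contain 2% ethanol, and 200 µL accommodates even the highest remogliflozin standard. A sample diluted in the same way will have matching spectra, and at these concentrations the two drugs' absorbances should simply add.

The day-three calibration should therefore return about 4 µg/mL remogliflozin and 18 µg/mL metformin hydrochloride. Both lie within their calibration ranges, and only ordinary analytical error of roughly a few percent is expected.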